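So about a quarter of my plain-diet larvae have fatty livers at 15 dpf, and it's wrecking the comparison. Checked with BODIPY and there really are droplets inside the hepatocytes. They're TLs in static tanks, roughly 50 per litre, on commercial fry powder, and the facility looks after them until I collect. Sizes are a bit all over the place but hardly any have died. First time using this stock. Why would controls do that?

My best bet is uneven feeding, with the smaller larvae going hungry. Underfed larvae move fat into the liver, so they can have real steatosis well before any die, and your size spread fits that. The reverse is next likeliest, since fry powders are rich and the biggest eaters can get fatty livers on them alone.

To tell which, measure standard length in about 30 controls, score their livers, and check their guts 30 minutes after a facility feed. Small, thin positives with empty guts point to hunger, while large, full ones point to overfeeding. Ask what they actually get, especially at weekends, and how long they wait unfed before you collect, since a long fast could itself be responsible.

For the next run, I'd thin them to 20 to 25 per litre and feed weighed rations three times daily from 5 dpf, starting with particles under 100 microns. Rotifers help if the small fish are affected, because they stay available between meals. If it's the big ones, cut the ration or use a leaner powder. Collect all groups at the same interval after feeding, and decide beforehand to exclude larvae without inflated swim bladders, which feed poorly.

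Static water could also be suppressing appetite or stressing the liver, particularly if the positives cluster by tank. Test ammonia and nitrite just before a water change. Both should be near zero, and siphoning and replacing half the water daily usually keeps them there.

If well-fed, normal-sized larvae are still affected, suspect the stock. A quarter is what two carriers of a recessive variant would give, though that means less in pooled clutches. Raise several single-pair clutches separately beside a trusted line, and change parents if it recurs only in certain families.

You may still rescue the current experiment by comparing diets at matched lengths or including length as a covariate. Keep the fatty controls in, because dropping them would bias the result.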